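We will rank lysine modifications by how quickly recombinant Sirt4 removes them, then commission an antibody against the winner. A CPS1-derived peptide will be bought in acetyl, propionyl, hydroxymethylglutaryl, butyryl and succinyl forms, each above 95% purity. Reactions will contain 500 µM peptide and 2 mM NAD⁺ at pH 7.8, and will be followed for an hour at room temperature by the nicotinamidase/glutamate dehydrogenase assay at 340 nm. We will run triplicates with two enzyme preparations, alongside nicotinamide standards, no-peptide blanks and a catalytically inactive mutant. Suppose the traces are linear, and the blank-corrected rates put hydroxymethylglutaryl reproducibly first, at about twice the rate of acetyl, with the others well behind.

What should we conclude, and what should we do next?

These results show that the hydroxymethylglutaryl peptide supports the fastest Sirt4-dependent signal under your conditions, and most uninteresting explanations are already covered. Ammonium in a peptide stock, or a contaminating enzyme from the expression host, should also give a signal with the inactive mutant and that peptide. Spontaneous NAD⁺ breakdown is removed by the blank. Slow coupling enzymes would compress the differences rather than create a winner, and agreement between preparations argues against a peculiar batch of protein. Net peptide content can vary despite high purity, though probably not by twofold.

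The remaining gap is that the assay counts nicotinamide, which a sirtuin releases before the acyl group has been removed. A peptide that promotes NAD⁺ cleavage through an intermediate that then collapses without deacylation would give linear, reproducible traces requiring both peptide and active enzyme. It would pass every control listed. I think true removal is considerably more likely, but Sirt4 is a slow enzyme, and a modest amount of unproductive cleavage could matter to a twofold lead.

The ranking also belongs to this sequence at 500 µM, and could shift at lower concentrations if the peptides bind differently. That limits what you can claim about cells, although it still answers the comparison you set out to make.

Treat hydroxymethylglutaryl as the provisional winner, and measure the peptide product before paying for the antibody. Run the hydroxymethylglutaryl and acetyl reactions with active and inactive Sirt4, quench at 0, 30 and 60 minutes, and quantify the deacylated peptide by LC-MS. Both substrates yield the same product, so the comparison is direct. If hydroxymethylglutaryl still leads, commission the antibody against it, and if the methods disagree, let product formation decide.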